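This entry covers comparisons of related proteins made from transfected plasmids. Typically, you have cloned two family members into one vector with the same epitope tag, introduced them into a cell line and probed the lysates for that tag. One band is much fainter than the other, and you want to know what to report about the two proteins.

1. Clone both coding sequences into a second vector whose 5′ untranslated region differs. This is the essential step, because a vector can penalize inserts unequally, creating a large gap that loading and transfection controls cannot expose.
2. Retain the tags and Kozak sequences, so that any change can be assigned to the vector.
3. Transfect every combination together, using at least two plasmid preparations, to guard against a bad batch or day.
4. Blot serial dilutions, because saturated or barely detectable bands distort ratios.
5. Normalize to loading and compute R = protein A/protein B for each vector. Compare R across experiments, since an effect shared equally by both proteins would leave it unchanged.
6. Report a changed R as vector dependence. If levels converge, neither protein is inherently poorly expressed. Reserve mRNA and turnover work for gaps that persist.
7. If you test only one vector, name it and restrict your claim to that construct and cell line. The prevalence of this effect is not established, so you cannot assume it is absent.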